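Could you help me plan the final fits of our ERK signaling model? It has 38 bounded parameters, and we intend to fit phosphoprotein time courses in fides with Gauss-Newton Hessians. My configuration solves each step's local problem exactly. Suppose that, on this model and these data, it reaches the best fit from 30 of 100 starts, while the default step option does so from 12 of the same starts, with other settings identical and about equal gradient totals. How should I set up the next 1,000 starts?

Keep your exact solver. For bounded, poorly identifiable biochemical models in fides with Gauss-Newton or SR1, it usually delivers fewer successes per gradient evaluation than the two-dimensional solver, which searches the plane of the gradient and Newton direction. However, occasional models favor it, and results differ between labs, so the choice should be checked from identical starts. The figures you describe would be that very check, and an advantage of about two and a half times is clear, whatever its cause.

Set up the run as follows.

1. Retain the bounds, tolerances and Gauss-Newton approximation, so that your comparison still applies. Avoid loosening plausible bounds without a reason, since hundredfold widening usually lowers efficiency.

2. Draw 1,000 fresh starts from the same distribution.

3. At each iteration, take the gradient g and Gauss-Newton matrix B. Let v contain each parameter's distance to the bound that −g points toward. The scaled problem uses D = diag(√v), ĝ = Dg and H = DBD + diag(|g|).

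4. Have fides minimize ĝᵀp + ½pᵀHp over all 38 dimensions, subject to ‖p‖ ≤ Δ, where Δ is the trust radius. The proposed step is Dp.

5. Leave repeated reflections at the bounds enabled. Permitting only one sacrifices about 40% of the efficiency on some models.

6. Pool the new results with any earlier ones, and count as successful every run ending within two negative log-likelihood units of the best. Record gradient evaluations for all runs, including failures.

At your supposed success rate, expect around 300 successful starts unless a better optimum turns up. You have no need to repeat the solver comparison for an unchanged problem, so submit the batch with the exact solver.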